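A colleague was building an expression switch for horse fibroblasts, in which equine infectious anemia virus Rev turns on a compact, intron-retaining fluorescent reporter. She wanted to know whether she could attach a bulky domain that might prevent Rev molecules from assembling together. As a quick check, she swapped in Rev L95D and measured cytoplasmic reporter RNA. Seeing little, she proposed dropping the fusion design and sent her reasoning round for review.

Cytoplasmic signal appears only after Rev enters the nucleus and collects its cargo. L95D disrupts nuclear localization as well as assembly, so it would fail even if this switch tolerated poor multimerization.

She should repeat the measurement with an SV40 nuclear localization signal on L95D's C-terminus, expecting incomplete rescue, or with E109K, which localizes normally but retains some self-association. She should stain her fibroblasts for nuclear Rev and include wild-type and no-Rev controls. Substantial export would justify trying the fusion. A larger payload would need retesting, because reliance on multimerization generally grows with length.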